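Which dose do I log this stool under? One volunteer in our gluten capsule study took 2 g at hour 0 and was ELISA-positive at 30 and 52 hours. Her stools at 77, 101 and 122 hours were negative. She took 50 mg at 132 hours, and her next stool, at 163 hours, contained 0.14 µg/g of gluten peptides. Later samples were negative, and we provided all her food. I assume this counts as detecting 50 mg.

Log it as "indeterminate, possible carryover". That stool came 31 hours after the small dose, within its window of about 0.5–3 days. It also came 6.8 days after the large dose, whose window runs from half a day to at least 8 days.

The three negatives look persuasive, but excretion after 2 g can stop for days and restart, possibly because gluten lingers in the gut or is unevenly spread through stool. Either dose could produce 0.14 µg/g. Add a note that the timing fits 50 mg but delayed excretion cannot be ruled out.

Apply that rule to everyone, then give the detection rate with such cases counted first as hits and then as misses. If everyone shared her schedule, acknowledge that the design cannot isolate the small dose.

The windows are provisional, and nobody knows precisely how common rebounds are. You can check with volunteers who take only 2 g, keeping the sampling times and negative-stool requirement unchanged. Next time, give 50 mg first and leave about four days before the larger dose.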